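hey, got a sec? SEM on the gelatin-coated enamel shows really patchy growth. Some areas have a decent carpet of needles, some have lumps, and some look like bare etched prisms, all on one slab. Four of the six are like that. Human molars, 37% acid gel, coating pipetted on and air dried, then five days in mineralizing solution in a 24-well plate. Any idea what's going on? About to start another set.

My best bet is uneven gelatin. A pipetted drop dries with a thick rim and thin patches, and uncrosslinked gelatin softens and dissolves at 37 °C, which could give you all three textures on one slab.

- For the coating, spread a fixed volume of warm gelatin over the whole window, wick off the excess and dry it level. If it lifts during incubation, crosslink it lightly, including the controls.
- Etch gel residue is next, since its silica thickener can cling. Rinse hard for 30 to 60 seconds and sonicate briefly, or use liquid acid. Polish first, because natural molar surfaces etch unevenly.
- The lumps may be precipitate settling from solution. Stand the slabs vertically, dislodge bubbles and replace with fresh, filtered solution daily.

Before committing the next set, coat two spares and stain with Coomassie blue, one straight after drying and one after a few hours in your solution, alongside an uncoated etched blank. Blotchiness from the start points to application, while loss after soaking points to lifting. If both are even, check an etched blank by SEM for residue, and look for sediment in your wells.

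If you need to start today, polish, rinse thoroughly, coat thinly and mount vertically, with two uncoated controls. Should only the coated slabs stay patchy, switch to dip or spin coating. If both groups grow lumps, the solution may be precipitating on its own, so try lower calcium and phosphate or artificial saliva.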